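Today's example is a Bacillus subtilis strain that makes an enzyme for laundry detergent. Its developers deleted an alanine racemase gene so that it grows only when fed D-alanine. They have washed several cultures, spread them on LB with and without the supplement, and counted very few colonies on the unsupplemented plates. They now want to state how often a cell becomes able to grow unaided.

Ask yourselves what a cell must do to be counted. It has to escape the requirement, and then it has to stay intact until it makes a colony. D-alanine goes into the wall, so a mutant making barely enough may burst on LB. Your replicates will agree beautifully, because they all lose the same kind of cell.

So plate each washed culture on osmoprotective agar too. Autoclave 75 g/L brain-heart infusion with 20 g/L agar, separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, and mix equal volumes. Pour both media with and without 200 µg/mL D-alanine.

Count until the numbers stop rising, and restreak colonies on the selective medium they came from. For each medium, divide confirmed escapees by viable cells plated, taken from its supplemented plates. Report both frequencies with confidence intervals, and base your claim on the higher one.

In E. coli, the gap can be about tenfold. That rests on few strains, and bursting is only the likely explanation, so measure the gap in Bacillus yourselves.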